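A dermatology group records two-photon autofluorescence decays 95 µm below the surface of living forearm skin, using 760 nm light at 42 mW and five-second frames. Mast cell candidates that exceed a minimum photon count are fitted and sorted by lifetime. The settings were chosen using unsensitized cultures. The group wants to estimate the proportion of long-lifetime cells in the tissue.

Two-photon excitation gives an expected count N = kP²tA, where k is detected brightness at that depth, P is power, t is exposure and A is binned area within the cell.

Cells enter the tally only when their counts clear the minimum. If long-lifetime and short-lifetime cells pass with probabilities pL and pS, a true long-lifetime fraction f appears as

f_observed = f·pL / [f·pL + (1 − f)·pS].

This is unbiased only when pL = pS. Cultures suggest that kL exceeds kS, but living dermis reverses this, giving kS ≈ 2.6kL. Settings barely adequate for short-lifetime cells therefore make pL smaller than pS and underestimate f.

Both probabilities approach one when the dim cells pass reliably. With area and safe power fixed, N is proportional to t, so

t = 5 seconds × N_required / N_dim,

where N_dim is the five-second count from faint long-lifetime cells, sought in collagen gaps. They need nearly triple the bright group's exposure.

Because the ratio may vary between instruments, rescan longer with a lower detection threshold. An increase in f_observed reveals missed cells.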